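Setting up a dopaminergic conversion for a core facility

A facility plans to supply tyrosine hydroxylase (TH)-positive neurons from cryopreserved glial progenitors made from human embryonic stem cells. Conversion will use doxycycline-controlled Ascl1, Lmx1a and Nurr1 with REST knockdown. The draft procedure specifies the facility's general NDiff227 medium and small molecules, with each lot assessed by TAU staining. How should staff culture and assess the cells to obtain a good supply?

A normal TAU count can accompany a very poor TH yield. For this conversion, NDiff227 with its cocktail produces only a few percent TH-positive neurons. Cocktail-free B27/Neurobasal produces about as many neurons, with a TH share some ten times higher or more. Revise the draft as follows.

1. Add doxycycline, 2 µg/mL, on day 1 and at all later feeds.
2. Replace the medium on day 3 with Neurobasal containing B27 without vitamin A, 1:50; non-essential amino acids, 1:100; L-glutamine, 1:100; and penicillin-streptomycin, 1:500.
3. Supply LM22A4, 2 µM; GDNF, 2 ng/mL; NT3, 10 ng/mL; and dibutyryl-cAMP, 0.5 mM.
4. Omit CHIR99021, SMAD inhibitors and valproate. Make this change together with the new base, as each contributes.
5. Record TH-positive cells as well as TAU-positive neurons per well. Expect TH in about 20% of neurons on day 14, along with more leftover dividing cells.

To confirm the effect locally, divide one transduction among the old medium and the new base with full cocktail, no CHIR99021 or no cocktail. Use the cocktail-free formulation for production, and release lots on their TH counts.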